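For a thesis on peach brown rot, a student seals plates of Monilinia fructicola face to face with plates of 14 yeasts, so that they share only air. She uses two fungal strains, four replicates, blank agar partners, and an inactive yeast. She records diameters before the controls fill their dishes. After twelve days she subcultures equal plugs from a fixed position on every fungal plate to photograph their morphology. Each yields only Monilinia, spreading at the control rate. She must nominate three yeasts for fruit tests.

**Question 1. Most people would begin by ranking the yeasts on how much they reduced colony diameter. Is that sound here?**

Yes. Such a ranking fails when candidates differ in their ability to kill, because mycelium can expand before it dies. A lethal yeast may then look mediocre beside one that merely pauses growth. The way to tell is to grow the exposed fungus on fresh medium away from the yeast, and the student did so when preparing her photographs. Vitality, calculated as 100 × treated regrowth/control regrowth without the plug, is about 100 throughout. With no difference in survival, inhibition is the measurement that separates her candidates.

**Question 2. How should she get from her measurements to three names?**

She should work through the following steps.

1. She averages the diameters opposite blank agar to obtain C for each fungal strain.
2. She calculates 100 × (C − T)/C for every paired plate, where T is its fungal diameter.
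3. She checks that the four replicates agree and records their mean and spread, keeping the strains separate.
4. She compares each candidate with the inactive yeast, since sharing a sealed space with any growing culture may slow the fungus.
5. She ranks the yeasts that clearly exceed this baseline, favoring strong inhibition of both strains.
6. She confirms the identity and safety of the leading three, replacing any unsuitable isolate with the next in line.

Another round of transfers is unnecessary, because hers covered both strains, the controls, and the weak inhibitors.

**Question 3. What can she claim about the winners?**

She can say that they were the strongest reversible inhibitors of these two strains through shared air on this medium. She should expect the fungus to resume growing when exposure ends. Her plates say nothing about effects that require contact or about resistance induced in the fruit. Protection must be established on peaches, ideally against a natural mixture of brown rot strains.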